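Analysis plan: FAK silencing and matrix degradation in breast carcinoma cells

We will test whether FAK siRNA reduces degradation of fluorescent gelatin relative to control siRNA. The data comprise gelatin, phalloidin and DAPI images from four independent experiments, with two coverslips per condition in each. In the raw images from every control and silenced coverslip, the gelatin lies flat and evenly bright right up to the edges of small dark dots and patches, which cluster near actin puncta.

Dark area measures digestion provided that cells have not also pulled the coating away. Treatments affecting adhesion or contractility can break that assumption in one group alone, producing sharp gaps beside bright, bunched gelatin and inflating its score. Here, the raw images cover both groups and show a flat layer without bright edges or wrinkles. Ordinary thresholding is therefore appropriate, and no tear exclusion or additional control is needed.

We will apply the same background correction to all images and select a single threshold from intact gelatin and clearly digested spots, with sample identities coded. The primary outcome for each coverslip will be total degraded area divided by total nuclei in the same fields.

The secondary outcome will be the percentage of cells with actin puncta overlying degradation spots. We will report both because the amount digested can shift without a change in the share of cells digesting.

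Duplicate coverslips will be averaged, and conditions will be compared within each experiment. We will present the four paired differences with their mean and confidence interval, interpreting lower dark area per cell as reduced degradation.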